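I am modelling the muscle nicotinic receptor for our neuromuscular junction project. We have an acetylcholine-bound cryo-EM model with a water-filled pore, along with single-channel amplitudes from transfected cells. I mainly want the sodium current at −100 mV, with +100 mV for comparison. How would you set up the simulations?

Most people pin the backbone to the deposited coordinates, but that also preserves any pinched extracellular entryways. Your open pore could be starved of sodium, giving a fraction of the true inward current and spurious rectification.

Instead, give the receptor roughly a microsecond with neither backbone restraints nor voltage, in several replicates. After the entryway widths settle, take at least two typical frames whose pores remain open and hydrated. Pin each backbone to its frame at 5 kcal/mol/Å², then apply voltage. Validation is limited, so test both directions against your amplitudes.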